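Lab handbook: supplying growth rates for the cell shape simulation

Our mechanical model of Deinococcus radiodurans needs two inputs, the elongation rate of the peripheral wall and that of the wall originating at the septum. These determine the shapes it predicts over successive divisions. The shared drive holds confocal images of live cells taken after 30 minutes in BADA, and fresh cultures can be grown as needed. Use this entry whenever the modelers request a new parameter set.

A 30-minute BADA pulse leaves the growing septa of live D. radiodurans essentially unlabeled while marking the peripheral wall. Rates taken from the stored intensities would wrongly set septal growth near zero and distort every simulated shape. Obtain them from lengths instead.

1. Treat exponential cultures at 30 °C with about 30 µM BADA for 15 minutes, then with added 15 µM Nile Red for 15 minutes, and wash. Without the membrane dye, two sisters can pass for one cell.
2. Record a baseline immediately and confirm dark septa in the green channel alone. The pattern is thinly documented, and overlays can mislead because Nile Red is weaker.
3. Return the cultures to the incubator for one measured doubling time T, typically 130 minutes in rich medium, and image again. Filming with two lasers risks arresting the cells.
4. Collect 40–50 newly separated, symmetric pairs without ingrowth per time point, across independent cultures. Matching stages keeps cell cycle differences out of the rates. Require complete outer labeling at baseline so that later gaps are interpretable.
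5. Measure one cell's green wall and red-only septum at baseline, then the green and red-only exterior of a daughter pair at T. The old septum has moved to the surface. Omit the new one, which has no baseline counterpart.
6. Fit membrane outlines with ellipses to account for curvature. Integrate √(a²sin²t + b²cos²t) over parametric angle t, using semi-axes a and b. Deduct unlabeled arcs from the perimeter for green length.
7. Run a Mann–Whitney test for each region, and report its average rate as (mean final length − mean initial length)/T. Green supplies the peripheral input, and red-only supplies the septum-derived input. Both should be positive.
8. Release the values only if labeled cultures doubled normally, and state the assumption that incorporated BADA does not relocate. Moving label would imitate growth.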